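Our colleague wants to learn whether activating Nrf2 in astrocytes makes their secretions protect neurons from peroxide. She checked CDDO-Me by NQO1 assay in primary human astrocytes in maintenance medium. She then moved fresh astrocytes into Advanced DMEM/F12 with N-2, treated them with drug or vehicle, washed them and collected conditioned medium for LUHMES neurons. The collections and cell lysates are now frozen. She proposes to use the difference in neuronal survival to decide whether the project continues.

The survival comparison cannot yet settle that decision. Her conditioning medium can raise astrocytic Nrf2 to an apparent maximum without neurons, cAMP or GDNF. She should anticipate little or no drug induction, so equal survival would not show that Nrf2 is irrelevant. The medium might also inflate protection in both arms, although that is untested.

Before adding replicates or dropping supplements, she should repeat her conditioning schedule in maintenance medium, the present medium and Neurobasal/B-27 at equal cell density. Each needs vehicle and 10 nM CDDO-Me wells, assayed for NQO1 within the linear range after about 30 hours.

The decisive comparison is between vehicles. If her medium's vehicle greatly exceeds the maintenance vehicle while treated/vehicle stays near 1, saturation is likely. Nrf2 knockdown against a non-targeting control will check the cause.

She should then collect again in a base that keeps the baseline low and the drug effective. Neurobasal/B-27 comes first, though its modest support involves only astrocytes with 20 mM added KCl. She must confirm that her neurons differentiate in it before sizing the survival experiment.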